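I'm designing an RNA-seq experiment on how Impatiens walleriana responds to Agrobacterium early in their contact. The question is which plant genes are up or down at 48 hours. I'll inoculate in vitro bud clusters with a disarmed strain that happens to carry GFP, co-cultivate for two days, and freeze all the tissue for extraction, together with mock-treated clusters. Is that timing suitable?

Best answer: Yes, harvest at two days. Timing trips people up with this tissue when they want transformants, because the clusters show no GFP after one or two days of co-culture and need six or seven for about 30% to express it. You are measuring the plant's own transcripts at 48 hours and have no plants to recover. A six-day sample would describe a later response and miss your question.

Prepare several independent biological replicates from clusters of similar size and age. Give the mocks the same inoculation medium, including any acetosyringone, and the same cutting and handling, so that those effects aren't credited to the bacteria. Keep both groups on the same support under the same conditions. Collect them at the same time of day, freeze them promptly in liquid nitrogen, and extract them in balanced batches.

Don't discard samples for lacking fluorescence, which is expected at this stage and doesn't show that the plant has failed to respond. Go ahead with your 48-hour comparison of inoculated and mock tissue.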